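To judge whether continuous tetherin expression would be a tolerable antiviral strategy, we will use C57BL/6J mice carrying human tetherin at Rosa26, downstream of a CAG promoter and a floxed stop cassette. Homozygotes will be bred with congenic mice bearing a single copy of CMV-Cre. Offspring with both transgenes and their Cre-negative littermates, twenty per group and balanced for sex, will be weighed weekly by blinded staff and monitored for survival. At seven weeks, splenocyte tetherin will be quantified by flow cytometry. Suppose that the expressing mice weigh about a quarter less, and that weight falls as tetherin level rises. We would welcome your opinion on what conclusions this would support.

CMV-Cre removes the stop cassette early in development, after which CAG drives tetherin across many tissues for life. Because one parent is homozygous, every pup inherits one tetherin allele, and the Cre-negative littermates carry it silently. The groups therefore share the insertion, genetic background and maternal environment. Excision can be mosaic, which may supply a range of expression among Cre-positive animals.

The other difference between the groups is Cre itself, which can be toxic at high levels. To explain this result, though, a single copy of a widely used deleter would have to reduce body weight by a quarter, far beyond what would be expected of this line. The decline in weight with increasing tetherin also favours tetherin as the cause, provided it holds among expressing mice of the same sex. Cre is an unlikely explanation for an effect this large.

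With twenty mice per group, balanced sexes and blinded weighing, a 25% deficit should be well clear of ordinary variation. The growth curves should be analysed with sex and litter included, and weight plotted against tetherin separately for males and females. Splenocyte staining is a reasonable index of expression, although it does not identify the tissue responsible.

The results would support the conclusion that continuous, widespread expression of human tetherin impairs growth in mice, with greater impairment at higher expression. That is a substantial adverse effect and counts against this strategy even if survival is normal. Any effect on lifespan must be judged from the survival records themselves.

The conclusion applies to expression throughout the body from early development. Lower levels, expression begun in adulthood or expression confined to the cells a virus infects might still be tolerated, and those are the sensible versions to test next. In the form tested here, continuous tetherin expression would not be well tolerated.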